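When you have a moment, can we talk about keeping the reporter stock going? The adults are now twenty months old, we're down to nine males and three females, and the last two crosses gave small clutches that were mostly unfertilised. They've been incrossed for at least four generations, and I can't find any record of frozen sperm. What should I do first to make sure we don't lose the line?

Outcross your males to young, proven wild-type females this week. Age and inbreeding are the likely problems, and this addresses both while showing whether the males are still fertile.

1. Set up all nine males separately, each with one or two females aged four to twelve months, using dividers overnight. Try the three females with young wild-type males too, and include a wild-type pair to check conditions.
2. Screen the embryos for the correct pattern and raise 50 to 100 positives from as many parents as possible. Keep even tiny clutches.
3. Repeat weekly, feeding well with live food and swapping partners. Meanwhile, book someone experienced in sperm collection and freezing.
4. If two rounds fail, strip sperm from anaesthetised males for IVF with young wild-type eggs, and freeze any spare. This often rescues males that no longer court.
5. If stripping yields too little, use dissected testes from one or two males for IVF and freezing. This is terminal, so have good eggs in hand first.

Ask today whether ZIRC, EZRC or the originating lab holds the line, and tell the facility staff so that nobody culls these fish for age.

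Once the offspring mature, freeze sperm from several carriers, test a thawed sample, and outcross a new generation every year.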